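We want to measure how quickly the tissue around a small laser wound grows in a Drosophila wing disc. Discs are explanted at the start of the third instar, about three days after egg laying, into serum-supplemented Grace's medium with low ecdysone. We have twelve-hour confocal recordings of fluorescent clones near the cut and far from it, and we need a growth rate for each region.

A clone growing at relative rate g obeys dV/dt = gV. Integrating between two observations gives g = ln(V₂/V₁)/(t₂ − t₁). Use volumes, since young discs bend and thicken.

This rate reflects both the wound response and the surroundings. In a larva, secreted deaminases clear extracellular adenosine, which can restrain proliferation. Dissection separates the disc from much of that clearance, and a medium designed around older discs may not compensate. A falling g could therefore mean either that repair has finished or that the culture is faltering.

It follows that you should restore the clearance before interpreting the curve. Supply adenosine deaminase at about 8.3 ng/ml from dissection onward. Compare hourly rates and late mitoses in unwounded siblings given enzyme or vehicle, leaving some unimaged to reveal phototoxicity. Longer growth with enzyme shows a dependence on the medium, although it does not prove that adenosine was responsible.

The benefit rests on qualitative experience, so pilot it with wounded discs too. Turn to oxygen, compression and insulin if it fails. Omit methoprene, which reportedly does not help young explants.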